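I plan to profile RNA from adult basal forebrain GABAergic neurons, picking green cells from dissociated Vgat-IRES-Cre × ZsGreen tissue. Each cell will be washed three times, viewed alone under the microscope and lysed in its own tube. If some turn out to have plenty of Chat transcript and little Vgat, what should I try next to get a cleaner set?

**Best answer:** Doublets are the usual suspect, but seeing each washed cell alone makes them unlikely. Consider instead that your selection tag has had the animal's whole life to turn on, and cannot turn off. A tag like that collects every cell that ever used a gene, including those that have since matured into something else.

Your cross can label most cholinergic neurons in this region, probably through Cre expression during development. Those Chat-rich cells could thus be accurately picked green cells, and more careful picking would still leave you with a spurious "GABAergic subtype".

Change to adult viral labeling, which marks only a few percent of cholinergic neurons with this driver. Give reporter-free Vgat-IRES-Cre mice about 30 nl of AAV-hSyn-DIO-mCherry at eight weeks, and collect cells four weeks later. Experience varies between labs, so check both preparations by ChAT staining and Vgat in situ hybridization. If you want a cholinergic comparison set, a ChAT-Cre cross usually serves as well as virus, provided that 95% or more of its labeled cells stain for ChAT.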